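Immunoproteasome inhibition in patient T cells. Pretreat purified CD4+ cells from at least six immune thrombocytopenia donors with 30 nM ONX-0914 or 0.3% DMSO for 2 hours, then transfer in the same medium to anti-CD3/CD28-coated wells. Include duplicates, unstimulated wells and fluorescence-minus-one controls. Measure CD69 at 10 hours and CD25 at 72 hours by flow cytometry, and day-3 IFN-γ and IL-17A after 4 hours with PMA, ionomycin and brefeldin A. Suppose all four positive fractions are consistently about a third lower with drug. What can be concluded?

What I would be measuring is the fraction of cells with enough antibody bound to cross a gate. That falls if fewer cells make the protein, but it could also fall if dying cells dilute the responders or activated cells are selectively lost.

If the drug had no effect on activation and merely killed cells over three days, I would expect fairly normal CD69 at 10 hours, followed by shrinking cell yields and weaker late readouts. Here CD69 is already down by a third. To explain that by dilution, roughly a third of the gated cells would have to be incapacitated within 12 hours of dosing. That seems unlikely at 30 nM, where ONX-0914 preferentially inhibits the immunoproteasome subunit LMP7 and leaves substantial proteasome capacity. A viability dye and live-cell counts would document this, but I don't expect death to explain the result. The DMSO is also tolerable at 0.3%, provided both arms match.

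I also wonder whether the cytokine results represent a separate effect on differentiation. PMA and ionomycin bypass the receptor and reveal which cells are capable of making cytokine on day 3. In total CD4+ cells without polarising cytokines, much of that signal comes from existing memory cells, and weaker initial activation or expansion could account for the whole decrease. That limits the mechanism I can claim while leaving the suppression real.

I would conclude that 30 nM ONX-0914 partially suppresses anti-CD3/CD28-driven activation of these patients' CD4+ cells in vitro and lowers the fractions able to produce IFN-γ and IL-17A, each by about a third. This supports a role for the immunoproteasome in their activation and Th1/Th17-type responses. It doesn't establish that LMP7 alone is responsible, that the effect is peculiar to immune thrombocytopenia, or that platelet counts would improve.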